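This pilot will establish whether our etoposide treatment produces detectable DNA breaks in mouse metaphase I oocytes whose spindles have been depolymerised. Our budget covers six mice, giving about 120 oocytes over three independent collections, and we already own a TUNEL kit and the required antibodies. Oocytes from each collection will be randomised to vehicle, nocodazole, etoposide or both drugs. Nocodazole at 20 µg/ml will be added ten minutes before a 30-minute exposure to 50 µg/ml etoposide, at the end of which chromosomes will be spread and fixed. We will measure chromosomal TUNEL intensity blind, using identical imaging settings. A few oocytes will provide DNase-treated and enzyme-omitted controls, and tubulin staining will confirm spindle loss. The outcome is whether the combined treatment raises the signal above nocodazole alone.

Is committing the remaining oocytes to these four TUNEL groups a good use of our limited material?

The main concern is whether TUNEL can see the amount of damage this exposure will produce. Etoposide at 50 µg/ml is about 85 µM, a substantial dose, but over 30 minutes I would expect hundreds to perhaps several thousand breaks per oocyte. That estimate is too rough to predict the brightness, but the breaks will be concentrated on condensed chromosomes, and finding out whether they are detectable is the purpose of the pilot. A weak or partial signal would be a serious problem if the aim were to show that damage had disappeared after a recovery period, because repair and poorer access for the labelling enzyme could then look alike. These oocytes are fixed as the exposure ends, leaving little time for either change, and the claim rests on an increase.

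Any effect of nocodazole itself on background is shared by both sides of the main comparison. Etoposide alone against vehicle will show whether the assay responds with the spindle intact, so all four groups earn their place. The staining controls will expose failed labelling, and randomisation and blind measurement guard against bias.

With the kit already owned and about nine oocytes per group per collection, this is a good use of the material. I would proceed as written, checking that the increase repeats across the three collections.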